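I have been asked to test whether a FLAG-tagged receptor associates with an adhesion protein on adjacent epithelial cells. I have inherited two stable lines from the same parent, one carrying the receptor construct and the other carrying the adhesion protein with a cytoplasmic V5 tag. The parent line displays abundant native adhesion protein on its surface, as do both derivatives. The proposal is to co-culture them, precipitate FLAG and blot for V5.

I should run the co-culture as proposed. This design can mislead when a receptor needs its partner in its own membrane to capture another copy from a neighbour, and the receptor cells have none. In that case I would have to supply the partner to those cells and distinguish it from the neighbour's copy.

My receptor cells already have plenty of native adhesion protein at the surface, so that component is present. V5 occurs only in the other line, which means the planned blot identifies the neighbour's copy. I have no reason to build another line.

I will grow the two lines in contact, precipitate FLAG, and probe inputs and precipitates for both tags. Replacing the receptor line with parental cells will show background binding, and replacing the V5 line will show antibody cross-reactivity. Pooling lysates from separate dishes will reveal association after lysis.

If V5 divided by recovered receptor exceeds the last two controls and the bait-free lane is clean, I will report association between cells. Otherwise, I will call it undetected under these conditions.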